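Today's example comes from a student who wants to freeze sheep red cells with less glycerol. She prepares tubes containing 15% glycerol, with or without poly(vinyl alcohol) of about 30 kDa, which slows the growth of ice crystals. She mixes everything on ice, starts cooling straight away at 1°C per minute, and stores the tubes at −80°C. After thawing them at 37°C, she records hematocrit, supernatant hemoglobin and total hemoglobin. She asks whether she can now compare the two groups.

Should the cold, quick preparation worry us? It would if she were using a small glucoside such as β-PMP-Glc. At 110 mM, that compound helps after 5–10 minutes with the cells at room temperature, yet leaves recovery some 10–20 percentage points below glycerol alone when the wait is cold or omitted. It may need warmth and time to enter the cell or interact with its membrane, although that explanation is unproven.

But look at what is in her tubes. A polymer of that size stays outside red cells and works on the ice around them. Once mixed, it is already where it needs to be, and glycerol has had the same exposure in both groups. She has no reason to repeat the experiment with a warm incubation.

So she goes ahead. For each tube, percent integrity is 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], with hematocrit as a fraction. She reports the difference between the groups, with its uncertainty, as the polymer's effect at that dose.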